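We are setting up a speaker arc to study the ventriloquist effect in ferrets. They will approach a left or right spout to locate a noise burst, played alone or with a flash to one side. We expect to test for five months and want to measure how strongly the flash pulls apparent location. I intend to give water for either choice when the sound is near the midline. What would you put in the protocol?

A psychometric midpoint combines perceptual bias with decision bias, and interleaved sound-only trials let you remove only the decision bias shared across conditions. Always paying ambiguous trials shifts context-specific criteria in simulated learners, shrinking their measured illusion. Look for that shrinkage in your ferrets by plotting each flash condition against sound alone from first exposure, adjusted for stimulus settings.

If the pull holds steady with small error bars, keep your rewards.

If it weakens, try boundaries from a joint fit:

Pr(right) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Sound azimuth is x, Φ is the cumulative normal and D is the shared bias. Fit lapses λ1 and λ2, noise S and perceptual bias P per condition, fixing sound-only P at zero. Initialize boundaries from moderately wide, informative priors, then update each trial once all combinations have played. Water goes right when x exceeds P's posterior mean and left otherwise, with D excluded.

In that case, get an independent perceptual measure before naming a cause. Give both rules about 30 sessions on fresh, matched, counterbalanced visual contexts, and take the fitted boundary if it retains the pull while yours loses it.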